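A person's first few attempts with an unfamiliar cursor tend to miss widely in one direction. Those learning trials dominate a whole-session estimate of error correction and pull it down. Analysts recover the later behaviour by isolating the steady stretch.

In fly brains, the clearest signs of maleness are enlarged patches that ignore standard anatomical borders. Measuring standard compartments mixes these patches with similar-sized tissue in both sexes, whereas inspecting them directly distinguishes the sexes well. In both examples, where you draw the boundary determines what you see.

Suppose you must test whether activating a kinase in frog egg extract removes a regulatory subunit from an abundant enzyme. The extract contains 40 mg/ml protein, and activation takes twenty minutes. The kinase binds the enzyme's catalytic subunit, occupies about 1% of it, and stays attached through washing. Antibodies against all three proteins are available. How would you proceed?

Match the parts:

| Case | Part of interest | Mixed with |
|---|---|---|
| Movement | Steady trials | Learning trials |
| Brain | Enlarged patches | Surrounding tissue |
| Extract | Kinase-bound enzyme | Free enzyme |

Here your antibody draws the boundary. Capturing either subunit admits all the free enzyme, so suspect a false negative: complete stripping of the bound pool alone would cost just 1% of the signal.

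Use the kinase as bait, with an antibody recognising both its resting and active forms. Blot for all three proteins beside an IgG control. If the regulatory-to-catalytic ratio falls while catalytic subunit per kinase stays level, composition has changed. If both subunits fall together, the kinase is simply binding less enzyme.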